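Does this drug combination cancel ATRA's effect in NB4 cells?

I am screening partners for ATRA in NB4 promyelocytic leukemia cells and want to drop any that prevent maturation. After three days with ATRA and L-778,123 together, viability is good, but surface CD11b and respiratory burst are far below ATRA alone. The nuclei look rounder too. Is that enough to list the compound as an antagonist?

Best answer: Measure granulocytic mRNAs before you drop it. In HL60 cells, uninterrupted L-778,123 suppresses all three of your readouts although granulocytic genes are strongly induced. Their agreement can therefore point to a block that is not there. Impaired prenylation-dependent trafficking probably explains the staining, but that is an inference. The evidence covers one inhibitor in HL60, so test it in NB4 as follows.

1. Prepare four conditions: no treatment, drug alone, ATRA with vehicle, and ATRA with drug. Track viability, but do not score growth arrest as maturation, since the drug can halt division itself.

2. Make a second set of both ATRA conditions. After 24 hours, wash away both agents and replate in fresh medium. A pulse of 5 µM ATRA suffices for HL60. Check that your washed vehicle culture differentiates, and if it does not, return ATRA to both washed cultures.

3. Collect RNA on Day 3 and run RT-qPCR for ITGAM, ITGB2 and JAML. This is the deciding measurement. Ideally, include genes that ATRA normally lowers or leaves alone.

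4. Verify that your reference is stable, because ribosomal gene expression and RNA per cell can fall with differentiation. Calculate ΔCt = Ct(target) − Ct(reference), then subtract the untreated ΔCt to get ΔΔCt. Fold change is 2^(−ΔΔCt).

5. Assay surface markers and burst in both the continuous and washed cultures. Log nuclear shape separately, since nuclei may stay unlobed after function appears.

If the panel climbs well above untreated and drug-only levels and tracks the ATRA control, the program is proceeding. There is no validated cutoff, so weigh partial responses against variation among independent repeats. Look for markers and burst after washout as confirmation. You need both kinds of evidence, because RNA cannot prove functional maturity and recovery alone could reflect a reversible block. Report blocked differentiation only if viable cells also fail to induce the transcripts.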